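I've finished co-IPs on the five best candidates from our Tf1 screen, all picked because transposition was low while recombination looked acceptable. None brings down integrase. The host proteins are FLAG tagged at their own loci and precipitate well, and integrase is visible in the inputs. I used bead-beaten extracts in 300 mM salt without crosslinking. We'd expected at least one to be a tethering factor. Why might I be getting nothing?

My best bet is that these proteins affect transposition without binding integrase, although your conditions could also hide a real tether.

1. The screen is broader than tethering. Recombination shows that some cDNA reaches the nucleus, but chromatin, repair or integrase stability defects can all give your phenotype. Compare integrase levels in the mutants and measure recombination quantitatively, since patches hide modest drops. If "acceptable" meant matching an integrase frameshift, recheck against a stable active-site mutant. Integrase aids recombination even without catalysis, so the frameshift's lower baseline can let earlier defects pass.
2. The salt may strip weak contacts. Try lysis and three quick washes at 100 to 150 mM with 0.1% NP-40.
3. The complex may be in the chromatin pellet. Blot that fraction, and treat with Benzonase and 2 mM magnesium for 30 to 60 minutes on ice before clearing.
4. Binding may be transient or involve very little integrase, much of which is in virus-like particles. Try 1% formaldehyde for 10 minutes, quench with glycine and sonicate.

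I would first compare your current conditions with low salt plus Benzonase, adding a separate crosslinked sample. Include an untagged strain and blot for a known partner of each candidate. If those partners come down and integrase doesn't, the negatives become more meaningful. Sap1, the best established Tf1 targeting factor, is a poor positive control because it does not readily co-IP with integrase.

If everything stays blank, try two-hybrid and map insertions in the mutants. Losing a tether should change where Tf1 lands, while fewer insertions at the usual promoters suggests another role.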